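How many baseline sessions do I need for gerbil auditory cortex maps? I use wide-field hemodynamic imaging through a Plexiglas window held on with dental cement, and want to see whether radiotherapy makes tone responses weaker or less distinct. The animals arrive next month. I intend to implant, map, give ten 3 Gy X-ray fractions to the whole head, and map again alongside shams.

Skip the baselines and implant after irradiation. X-rays can degrade a cemented Plexiglas window, making maps look weak and smeared even if the cortex is unchanged. Neither baselines nor shams capture this, because both use unexposed windows.

Randomize age-matched gerbils to radiation or sham anesthesia, finish the course, then implant both groups once scalp and weight permit. Compare the cohorts at matching animal and window ages.

The evidence is slim and comes from mice. If paired maps are essential, first confirm that irradiated and sham windows stay equally clear in living gerbils throughout follow-up.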